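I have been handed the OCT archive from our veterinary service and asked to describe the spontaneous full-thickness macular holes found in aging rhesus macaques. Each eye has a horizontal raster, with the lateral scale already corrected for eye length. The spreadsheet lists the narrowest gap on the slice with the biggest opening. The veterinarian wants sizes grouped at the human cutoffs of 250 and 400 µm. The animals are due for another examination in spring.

These numbers come from parallel sweeps in one direction, whichever way each hole points. I need the waist in the widest meridian, and a tilted oval will read short. I will therefore label the archived values as approximate lower bounds and flag those just beneath a cutoff. Human rasters lose roughly an eighth, but I cannot assume that for macaques. In spring I will request hole-centered radial scans alongside the raster, take the narrowest gap in the widest radial section, and average the same-day differences to estimate our own shortfall.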